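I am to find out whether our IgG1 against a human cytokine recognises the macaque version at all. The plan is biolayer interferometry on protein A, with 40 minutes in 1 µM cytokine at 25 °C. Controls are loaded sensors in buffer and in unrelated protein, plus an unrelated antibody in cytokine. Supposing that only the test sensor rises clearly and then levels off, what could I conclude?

My antibody will be held reversibly through a long soak in a new liquid, and layers held that way can dwindle unnoticed. Rinsing weakly adherent producer cells tends to cut their yield, probably by loosening them. Here the trigger would be binding itself, since antigen speeds some antibodies off protein A, beyond what a buffer reference shows. My plateau could well be low and premature.

Could that change my answer? It would have to create a rise, or I would have to rely on the plateau's height or timing. Shedding only removes signal, and I have been asked for a yes or no. A specific rise means binding whether or not some complexes leave.

I'll run it as written, subtract the buffer sensor and, given that result, report that the antibody recognises the macaque cytokine.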